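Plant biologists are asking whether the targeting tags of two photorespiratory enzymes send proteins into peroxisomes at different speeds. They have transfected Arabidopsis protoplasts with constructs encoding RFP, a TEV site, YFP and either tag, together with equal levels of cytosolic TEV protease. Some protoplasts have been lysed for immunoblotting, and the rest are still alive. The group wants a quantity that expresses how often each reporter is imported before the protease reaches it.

Quantifying intact bands is customary, but it assumes that cutting ends at import. Protease probably accompanies folded cargo into peroxisomes, erasing differences between tags. This is unproven in plants, so check the bands against imaging.

RFP lies inside only if import preceded cleavage, and each compartment's content equals concentration times volume. Measure background-subtracted mean RFP brightness in YFP-marked peroxisomes relative to cytosol, calling it B. Estimate v as the peroxisomal share of their combined volume, excluding vacuoles and chloroplasts. The contents then scale as Bv and 1 − v, giving the imported fraction f = Bv/(Bv + 1 − v). The faster tag has higher f.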